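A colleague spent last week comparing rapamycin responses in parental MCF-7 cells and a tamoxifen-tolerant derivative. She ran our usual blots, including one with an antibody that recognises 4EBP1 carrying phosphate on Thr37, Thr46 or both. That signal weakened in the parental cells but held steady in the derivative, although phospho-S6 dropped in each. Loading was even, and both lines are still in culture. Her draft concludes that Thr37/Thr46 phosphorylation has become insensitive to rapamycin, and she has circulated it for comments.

The conclusion goes beyond the blot, because this antibody counts a molecule whether it retains two phosphates or one. Approximately, pooled fold change = f × single fold change + (1 − f) × double fold change, where f is the single form's share of baseline signal. If f were one third, doubling the single form would exactly conceal a halving of the double form. Such cancellation has little direct evidence behind it, but she can test for it by using the same antibody to collect peptides for mass spectrometry.

1. Choose a protease that spares the epitope and keeps the sites together. Predict peptide masses, including missed cleavages, with 79.97 Da added per phosphate.
2. Label each line by SILAC, giving vehicle to light cells and rapamycin to heavy cells. Combine equal protein amounts.
3. Take 100–200 µg through denaturation, reduction, alkylation, digestion and C18 desalting.
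4. Incubate overnight at 4°C with the antibody covalently attached to magnetic beads. On separate beads, capture an unmodified 4EBP1 peptide to track abundance.
5. Wash with PBS, 10 mM ammonium bicarbonate and water, starting with buffered 1 M KCl if background is high.
6. Elute as small MALDI spots using CHCA in 50% acetonitrile and 0.4% trifluoroacetic acid. Verify identities in reflector mode or by MS/MS, and quantify in linear mode.
7. Match light and heavy partners. Lys8/Arg10 labels add 8 Da per lysine and 10 Da per arginine.
8. Calculate heavy/light for each phosphoform and divide by heavy/light for the unmodified peptide. Above all, keep the single and double results separate.

A label swap should invert the raw ratios, missed-cleavage versions should agree, and replicate captures will show technical variation. Peak heights across forms do not give occupancy, and locating the lone phosphate requires MS/MS. Her claim is supported if both forms hold steady in the derivative.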